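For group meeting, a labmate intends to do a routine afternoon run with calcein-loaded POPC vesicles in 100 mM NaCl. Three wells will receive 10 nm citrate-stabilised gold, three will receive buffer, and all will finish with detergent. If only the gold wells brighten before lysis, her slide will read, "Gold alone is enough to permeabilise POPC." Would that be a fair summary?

No, because none of her wells tests gold alone. These particles and NaCl jointly make fluid phosphocholine vesicles leak rapidly, while each separately releases almost nothing. Her buffer wells cannot reveal that partnership.

She should add six wells from the same vesicle batch in 500 mM sucrose with 3 mM citrate, three with gold and three without, then subtract each medium's control and normalise to the detergent maximum. She should expect negligible release in sucrose, show both curves, and retitle the slide "Gold permeabilises POPC in 100 mM NaCl."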